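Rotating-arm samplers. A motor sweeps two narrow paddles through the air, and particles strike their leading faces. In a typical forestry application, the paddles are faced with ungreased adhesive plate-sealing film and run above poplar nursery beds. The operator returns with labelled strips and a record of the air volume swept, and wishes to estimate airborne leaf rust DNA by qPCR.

Spores held on adhesive can be broken open without first being removed, whether they arrived by settling or by impact. Beating the strip itself gives approximately the DNA yield of an equal number of free spores. By contrast, an ethanol or acetone soak followed by extraction of the dried deposit may give no amplification whatever.

Peel off the facing and take 3 cm². Bend it into an open loop and place it in a PowerSoil Pro bead tube with 800 µL of lysis buffer. Homogenise at 4.5 m/s for three 45-second bursts, 15 seconds apart, and chill on ice. Repeat the bursts and chilling, then purify into about 36 µL. Scale copies per reaction to the whole eluate and divide by the air volume swept by that piece.

The essential condition is that the glue withstands beating. Microseal 'B' is suitable, whereas carbon tape disintegrates into sticky clumps. Recovery has little direct support for rusts, so compare spiked facings with identical spore aliquots beforehand. Greased paddles require separate validation.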